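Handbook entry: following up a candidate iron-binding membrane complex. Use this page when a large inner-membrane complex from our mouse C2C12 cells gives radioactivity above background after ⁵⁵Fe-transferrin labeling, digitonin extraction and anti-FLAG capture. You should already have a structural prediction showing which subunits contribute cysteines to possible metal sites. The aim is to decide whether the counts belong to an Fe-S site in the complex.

Use depletion of the ligating subunits as the specificity test. The familiar alternative, knocking down ISCU2 or another core factor, triggers an iron-starvation response. Mitochondria fill with iron that probably precipitates and travels with the beads, so counts can climb while genuine clusters are lost. Neither matched-background subtraction nor a positive-control bait is a proven safeguard.

1. Choose a non-ligating subunit as the inducible bait, so that it remains available after depletion. Prepare an unrelated mitochondrial FLAG protein in parallel to define background.
2. Target the ligating subunits of every predicted cluster, and include a non-targeting control. This step matters most, because it removes binding sites while leaving iron regulation alone. Any cluster you miss may keep contributing counts.
3. Transfect on day zero and again on day three to sustain depletion. Begin labeling on day three, induce the bait on day four and collect on day six.
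4. Calculate lysate ⁵⁵Fe per milligram of protein. Reject comparisons in which this differs appreciably, because altered iron loading can alter background.
5. Express bead counts per milligram of input to correct for unequal material. Expect a specific signal to start above background and move toward it on depletion.
6. Probe eluates for bait and partners, because losing a subunit may break up the particle.
7. Complement with RNAi-resistant wild-type and cysteine-substituted versions, then measure function and assembly to test the ligands. Score a mutant as defective only when it is expressed and wild type restores activity.
8. Report specific iron binding and cysteine dependence. Assign cluster type only from structural or spectroscopic data, since even sensitivity to ISCA2 can be indirect.

Support for this procedure is limited, and other groups' outcomes are mixed. Core-factor knockdown may suit cleaner preparations or small soluble proteins. Before adopting it, run a pilot to see whether it raises lysate iron or control-bead counts.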